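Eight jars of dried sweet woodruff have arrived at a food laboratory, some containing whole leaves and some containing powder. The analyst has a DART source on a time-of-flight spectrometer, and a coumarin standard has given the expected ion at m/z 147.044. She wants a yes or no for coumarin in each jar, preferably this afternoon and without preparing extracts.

Consider where a peak comes from. Hot gas releases molecules from whatever it reaches, so the recorded signal is roughly current sample + background + earlier deposits.

The gas also moves solids. Powder blows away, and even a whole leaf in forceps can scorch and crumble into the inlet. Each bare exposure can thus add to the deposits, making the next jar look positive. Subtracting an initial blank cannot remove a term that keeps changing.

What is needed is a barrier that stops particles but passes vapour, and filter paper does both. Fold a 7 cm cellulose disc twice into a cone, put 10 mg of leaf in its tip and clamp it shut, with the tip on the gas axis. Begin with 30 seconds in positive mode, using helium at 3 L/min and 350 °C and a 50 V grid. For powder, use 20 mg, 200 °C and 350 V.

An empty cone run between jars measures the two unwanted terms. Because paper can also weaken the wanted one, report a missing peak as "not detected".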